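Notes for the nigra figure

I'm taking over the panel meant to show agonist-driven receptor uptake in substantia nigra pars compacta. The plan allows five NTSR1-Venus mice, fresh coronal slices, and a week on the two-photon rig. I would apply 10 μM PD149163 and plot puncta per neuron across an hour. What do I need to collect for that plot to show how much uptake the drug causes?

I must count puncta in each slice before the agonist goes in. Acute nigral slices already carry internal NTSR1-Venus puncta, so raw totals would overstate the drug's effect. My vertical axis will be the count at each time minus that slice's initial count.

For preparation, I'll try 250 μm slices, 30 minutes in 33 °C cutting solution, and then holding with 1 μM SR48692 added. The antagonist comes off only for the drug-free baseline stack. It won't erase the early puncta, and PD149163 at 10 μM will still give obvious uptake. Stacks every 15 minutes should show separation from untreated and antagonist-only slices by about the half-hour mark.

Since nobody has established that antagonist holding is the better option, and carryover could bend the start of my curve, I'll split slices from the first animals between it and plain holding, dose both, and score blind. A consistently bigger rise, or a lower start with an undiminished and undelayed rise, means I use it for the figure. Anything else means I finish the week with plain holding.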